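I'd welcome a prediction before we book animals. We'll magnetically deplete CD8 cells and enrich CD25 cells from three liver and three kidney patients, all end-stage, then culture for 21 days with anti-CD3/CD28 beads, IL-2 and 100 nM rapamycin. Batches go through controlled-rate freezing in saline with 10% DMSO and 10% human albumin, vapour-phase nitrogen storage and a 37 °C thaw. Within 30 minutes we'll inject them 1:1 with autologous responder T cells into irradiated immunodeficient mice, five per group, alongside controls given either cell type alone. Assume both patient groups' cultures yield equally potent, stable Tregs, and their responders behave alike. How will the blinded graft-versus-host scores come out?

The Tregs go in straight after thawing, so freezing injury could reduce the effective dose. To erase protection, though, most would have to die or stop suppressing. Controlled-rate freezing in DMSO and albumin usually preserves most expanded Tregs, prompt injection limits DMSO exposure, and 1:1 is a generous ratio. Any modest loss would also affect both patient groups.

Expect responder-only mice to develop progressive weight loss and rising scores over roughly two to six weeks. Co-injected mice should have delayed, milder disease and survive longer, while Treg-only mice should stay near baseline after recovering from irradiation. Liver and kidney products should protect similarly, with some scatter between donors and mice.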